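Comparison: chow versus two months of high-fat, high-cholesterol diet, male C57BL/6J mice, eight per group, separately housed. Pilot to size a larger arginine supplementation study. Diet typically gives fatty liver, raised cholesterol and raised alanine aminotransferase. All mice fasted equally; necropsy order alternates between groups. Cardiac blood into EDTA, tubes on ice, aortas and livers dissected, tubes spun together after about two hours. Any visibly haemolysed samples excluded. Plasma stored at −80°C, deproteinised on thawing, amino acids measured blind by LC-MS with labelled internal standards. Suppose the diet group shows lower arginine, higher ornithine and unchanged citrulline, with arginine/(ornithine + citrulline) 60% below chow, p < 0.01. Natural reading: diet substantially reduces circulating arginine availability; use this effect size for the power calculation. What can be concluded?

Equal fasting, alternating necropsy order and blinded LC-MS with labelled standards make feeding state, drift and analytical bias unlikely explanations. The difference is probably real in the tubes. Whether it existed in the mice depends on what happened before deproteinisation.

Lower arginine with higher ornithine and unchanged citrulline is the pattern expected from arginase. Excluding visible haemolysis limits the contribution from red cells, but the diet supplies another source. Besides changing metabolism, it injures hepatocytes, and cells that leak alanine aminotransferase can also leak their abundant arginase 1. The diet group's plasma may therefore contain more enzyme while looking perfectly clear.

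That enzyme then has two hours with its substrate, and another opportunity during thawing. Ice slows it without necessarily stopping it, and EDTA cannot be relied on to strip its tightly bound manganese. Identical handling offers no protection when one group starts with more enzyme, and standards added at extraction cannot correct earlier conversion.

The loss required is modest. With illustrative concentrations of 100 µM arginine and 60 µM each of ornithine and citrulline, converting 45 µM lowers the ratio by 60%, because the numerator falls as the denominator rises. That takes less than 0.4 µM per minute. Arginase could also lower arginine in the living animal, but there it competes with replenishment, which ceases in the tube. These data cannot separate the two contributions, and the p value does not help.

The supported conclusion is that the groups differ after this handling, with the circulating difference still unknown. Do not power the supplementation study on 60%. Repeat the comparison with blood collected into an arginase inhibitor such as nor-NOHA, spin and deproteinise each sample immediately, and size the study from those arginine concentrations.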